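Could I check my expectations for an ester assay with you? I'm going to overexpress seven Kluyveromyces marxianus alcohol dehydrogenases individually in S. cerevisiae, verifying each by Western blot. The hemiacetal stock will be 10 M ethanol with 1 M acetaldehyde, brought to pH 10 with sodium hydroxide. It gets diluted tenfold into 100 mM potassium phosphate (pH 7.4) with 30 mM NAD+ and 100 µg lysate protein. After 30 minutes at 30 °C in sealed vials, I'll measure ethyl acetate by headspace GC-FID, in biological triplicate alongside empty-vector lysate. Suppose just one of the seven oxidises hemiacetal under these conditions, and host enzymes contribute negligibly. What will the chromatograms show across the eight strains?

Ethanol adds reversibly to acetaldehyde to form the hemiacetal 1-ethoxyethanol, and base speeds that equilibration. After dilution you have about 1 M ethanol and 100 mM acetaldehyde, which maintain a small, continually replenished hemiacetal pool. A suitable dehydrogenase transfers hydride from it to NAD+, giving ethyl acetate, which partitions readily into the headspace.

Could the alkaline stock make the ester by itself? That requires an oxidation or a disproportionation of acetaldehyde, and the Tishchenko reaction that does this needs an alkoxide catalyst in essentially dry conditions. In your water-containing stock at pH 10, the favoured side reaction is aldol condensation, and hydroxide tends to hydrolyse any ester present. Half an hour at pH 7.4 and 30 °C offers no appreciable uncatalysed route either. Any trace carried in with the reagents would be the same in every vial, including the empty-vector control, so it could not make one strain stand out.

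All eight strains will therefore show large ethanol and acetaldehyde peaks. The lysate containing the active enzyme will also give a clear ethyl acetate peak, at the retention time of an authentic standard, in all three replicates. The other six will resemble the empty vector, with no ester peak or only a similar trace. With expression confirmed by Western blot, you can attribute the extra ethyl acetate to hemiacetal oxidation by that one dehydrogenase.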